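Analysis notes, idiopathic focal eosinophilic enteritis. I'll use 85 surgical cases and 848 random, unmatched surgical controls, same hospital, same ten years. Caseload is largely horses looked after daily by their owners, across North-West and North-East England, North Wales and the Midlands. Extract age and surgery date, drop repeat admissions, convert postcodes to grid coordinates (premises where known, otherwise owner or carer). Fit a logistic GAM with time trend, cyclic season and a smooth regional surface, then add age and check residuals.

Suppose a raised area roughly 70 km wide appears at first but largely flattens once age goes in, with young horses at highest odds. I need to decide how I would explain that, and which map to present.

A surface that flattens when age is added suggests that age predicts disease and is unevenly distributed across the catchment. Before accepting that, location error deserves a look, since some horses live away from their owner's or carer's postcode. To create or erase a feature 70 km wide, many would need to be misplaced by tens of kilometres. Horses tended daily are usually within a short drive, so slight blurring is more likely. Both models also use the same coordinates, making misplacement a poor explanation for the change.

Adjustment could mislead if age lay on the causal path from location to disease, but a local exposure does not determine a horse's age. Because controls were unmatched, the age effect can also be estimated directly, although it is relative to other surgical patients.

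The likeliest explanation is therefore confounding by age: the raised area sends proportionally more young horses to surgery, and these have higher odds of the condition. Present the age-adjusted map, with its uncertainty, as the main result, and show the earlier map alongside on the same colour scale. Label both as relative odds among surgical admissions, and report little evidence of regional variation beyond that explained by age.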